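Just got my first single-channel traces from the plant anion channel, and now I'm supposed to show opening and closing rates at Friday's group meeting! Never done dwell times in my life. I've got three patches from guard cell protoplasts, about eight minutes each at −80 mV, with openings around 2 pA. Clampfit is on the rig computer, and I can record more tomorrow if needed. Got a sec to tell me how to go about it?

Clampfit will do it. Pick stable stretches without double openings, correct the baseline, filter at about 1 kHz, and run Single-Channel Search under Event Detection. Set the closed and open levels, ignore events under about 0.3 ms, and check the detection by eye.

For each patch, plot open and closed times with logarithmic bins and square-root counts, then fit exponentials. If one fits each, the closing rate is 1/open tau and the opening rate is 1/closed tau. If you need more, show the time constants and their areas.

Analyse one patch today, and record more tomorrow if you have stacked openings or fewer than several hundred events, since extra channels inflate the opening rate. For Friday, show a trace, both histograms and each patch's values, labelled as apparent rates.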